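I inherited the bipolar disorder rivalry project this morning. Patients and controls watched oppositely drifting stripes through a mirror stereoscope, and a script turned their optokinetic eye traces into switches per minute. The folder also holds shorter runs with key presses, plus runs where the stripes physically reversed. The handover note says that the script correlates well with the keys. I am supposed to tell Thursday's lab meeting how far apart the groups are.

That correlation tells me the script orders people sensibly, but I need the distances between them. Even at 0.9, it could be giving slow switchers too many events and fast switchers too few, which would leave my gap too narrow.

Suppose it catches a fraction h of real switches and invents f per minute, so that M = hT + f for measured rate M and true rate T. If I imagine h = 0.75 and f = 3, true rates of 8 and 16 become 9 and 15. I would lose a quarter of the difference without harming the correlation at all. This model is only an interpretation of slim evidence, so I need this script's own numbers.

First I will build reference counts for slow and fast switchers in both groups. Only a passage from one exclusive percept to the other counts, and I will time it halfway through any mixture.

Then I will plot script rate against reference rate beside the identity line, reading h from the slope and f from the intercept. Sloppy pressing would flatten that slope too, so the physical reversals are my check. I will also pair individual events, using a window of around 1.5 seconds centered on the typical lag and allowing for coincidences.

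I am tempted to shorten the filter, but that may achieve nothing. I should first see whether closely spaced switches really are missed more often.

Could patients blink more or lose tracking more often? I will compare those, along with h and f. Surplus false events in the faster group could actually enlarge the gap. If errors differ, each group gets its own T = (M − f)/h. If they match, the difference is (M2 − M1)/h and the ratio is (M2 − f)/(M1 − f).

Finally, I will bootstrap people through the fit and comparison together, and see whether corrected held-out rates sit on the identity line. Thursday's slide gets raw and corrected values, with a warning that passive viewing may alter the coefficients.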